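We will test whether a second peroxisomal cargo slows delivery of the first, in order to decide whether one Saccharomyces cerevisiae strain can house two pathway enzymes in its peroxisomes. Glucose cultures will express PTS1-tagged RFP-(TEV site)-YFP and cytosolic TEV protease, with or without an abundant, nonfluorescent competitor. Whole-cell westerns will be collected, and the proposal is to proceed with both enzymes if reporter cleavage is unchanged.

Unchanged cleavage will not establish spare capacity. Tags with different import speeds can look equally cleaved, although that evidence is qualitative and confined to one reporter, so competition might also go unseen.

Our primary outcome will be the confocal ratio of peroxisomal to cytosolic RFP at high protease, because RFP cut before import stays outside. Blots will count only if they distinguish known fast and slow tags. If the competitor lowers the ratio and a protease-free import assay agrees, we will conclude that the cargoes compete and reduce their expression before combining them.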